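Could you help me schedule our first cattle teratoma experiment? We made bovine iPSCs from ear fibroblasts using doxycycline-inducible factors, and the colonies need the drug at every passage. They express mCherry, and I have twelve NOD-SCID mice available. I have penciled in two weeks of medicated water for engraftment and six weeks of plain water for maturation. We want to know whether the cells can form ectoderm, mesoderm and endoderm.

Reverse the balance of your schedule. Your cells may still need doxycycline after engraftment, so six weeks without it could shrink the tissue you hope to examine. Supply 2 mg/mL in water until tumors near 10 mm, within welfare limits, budgeting roughly seven weeks. Then stop and measure daily. Collect a week later, or earlier if a diameter halves or drops to 5 mm. Look for βIII-tubulin, smooth muscle actin and SOX17 in mCherry-positive cells. This timing comes from sparse pig evidence, so let your bovine shrinkage curves refine it.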